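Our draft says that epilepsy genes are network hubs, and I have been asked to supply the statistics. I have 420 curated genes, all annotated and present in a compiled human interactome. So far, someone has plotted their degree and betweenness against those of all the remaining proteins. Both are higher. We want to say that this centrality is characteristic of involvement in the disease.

What would these genes look like if they caused no disease? Many work in synaptic signalling or ion transport, and those roles shape connectivity. Genes with many roles also tend to have more partners. My baseline needs the same functional makeup, which switching to a systematic screen would not provide.

I will label genes with several dozen broad Gene Ontology process terms, including ancestors and excluding electronic or interaction-based evidence. My pool will contain annotated network genes unlinked to epilepsy or related disorders.

Since labels overlap, I have to fit whole sets. Starting from 420 random pool genes, I will exchange one at a time, keeping an exchange only when it lowers the sum of squared differences from the epilepsy term counts. I will allow 100,000 attempts per set and make 1,000 independent sets, checking that they fit well and are not near copies.

Then I will compare quartiles against both these and unmatched sets. I expect the gap to narrow, but it need not. Until I know, the hub claim stays descriptive.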